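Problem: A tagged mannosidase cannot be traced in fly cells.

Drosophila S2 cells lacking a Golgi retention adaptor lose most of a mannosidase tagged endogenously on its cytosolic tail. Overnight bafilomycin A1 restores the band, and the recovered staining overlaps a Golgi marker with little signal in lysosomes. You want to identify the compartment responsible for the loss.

The drug may have produced this distribution. Bafilomycin also neutralizes the Golgi and appears to stop some proteins from leaving, so lysosomes remain a candidate. The effect varies between cell lines and needs checking in yours.

Prepare control and mutant cultures without bafilomycin. Feed them dextran-coated magnetite for 24 hours and chase for 24 hours. During the chase, give half of each E64d, leupeptin and pepstatin A. Homogenize without detergent, pass the postnuclear supernatant over a magnetic column, and confirm that you recover fly lysosomes with little Golgi or endoplasmic reticulum.

Blot for the tag with long exposures, keeping the bottom of the gel. This can expose membrane stubs even when staining shows nothing. Normalize to a lysosomal membrane protein, and stain parallel cultures.

More mannosidase plus fragments in untreated mutant lysosomes supports delivery. A weak band may reflect fast digestion, so the essential comparison is whether the protease inhibitors raise it. If they do not, leave the question open, because they do not reveal cargo in every line.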